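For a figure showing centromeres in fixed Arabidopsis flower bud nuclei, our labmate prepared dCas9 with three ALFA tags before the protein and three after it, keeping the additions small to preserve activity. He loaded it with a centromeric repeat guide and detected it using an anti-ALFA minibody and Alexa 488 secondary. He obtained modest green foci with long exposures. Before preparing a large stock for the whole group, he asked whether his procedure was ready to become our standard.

His detection scheme is sound, but he should change the protein before scaling up. Keeping the arrays small costs him about half the attainable signal. With these two antibody layers, brightness is close to proportional to tag count over the range of three to twelve, and he has stopped at six.

The replacement should run from N to C terminus as six ALFA tags, dCas9, another six ALFA tags and a histidine purification tag. Five-residue glycine-serine linkers go between the ALFA copies, although inserting them into his current protein would not measurably help. His concern about activity becomes relevant at twelve tags per terminus, where foci are weaker and background is higher.

For staining, he should form the complex with Atto550-labelled tracrRNA, then bind, wash, post-fix and block as in standard CRISPR-FISH. The minibody goes on at 1:500 in 1% BSA/PBS for an hour at 37°C in a humid chamber. After three PBS washes of five minutes each, Alexa 488 anti-rabbit goes on at 1:100 for an hour at 37°C. He then washes again, dehydrates, air-dries and mounts with DAPI. These conditions are not known to be optimal, so he should titrate the antibodies against slides lacking guide. He should also keep both layers, as directly labelled nanobody offers no obvious gain with up to six tags.

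To validate the change, he should run both proteins at one concentration and confirm that green foci sit on red ones. For 25 to 50 nuclei per protein, he calculates (green foci − green background) / (red foci − red background), sampling background inside the nucleus but outside the foci. This corrects for slide variation but can disguise poor binding, so absolute brightness and background also need inspection.

Our protocol should note that the evidence is slim and covers one abundant plant repeat. Single-copy targets, live cells, longer linkers and totals between twelve and twenty-four remain untested.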